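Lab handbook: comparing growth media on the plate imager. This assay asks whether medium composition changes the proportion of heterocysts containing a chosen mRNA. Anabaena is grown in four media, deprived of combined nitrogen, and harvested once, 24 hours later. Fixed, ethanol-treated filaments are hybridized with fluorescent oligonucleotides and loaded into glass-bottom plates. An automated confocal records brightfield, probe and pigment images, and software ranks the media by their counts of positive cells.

The single 24-hour harvest falls just where heterocysts may temporarily fail to label. They generally label until about 20 hours and can do so again by 48, probably because the new envelope becomes more permeable with age. A medium that merely changes developmental speed could therefore change rank.

1. Harvest every medium at 12, 20, 24, 32, 40 and 48 hours, and never drop a condition after blank wells. The expected timing derives from one strain and protocol, so each medium needs its own map.

2. Cover an abundant target, preferably 1,000 bases or longer, with 40–48 TAMRA-labeled 20-mers. Multiple probes lift the signal above pigment background.

3. Fix with formaldehyde. Before hybridizing, hold in 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, then one hour at room temperature. Keep this constant, because changing it may move the gap.

4. Illuminate at 561 nm and collect 565–580 nm and 660–700 nm, so that probe and pigment are recorded separately.

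5. Make the software classify cells without probe fluorescence. Reduced pigment indicates a proheterocyst unless a thick envelope shows maturity. Otherwise, mature cells that label again may be miscounted as newly differentiating.

6. Subtract k × pigment signal from the probe signal in vegetative cells, taking k as the probe-to-pigment ratio in unprobed vegetative cells. For heterocysts, make semiquantitative comparisons with unprobed cells of matching stage, because their ratio varies unpredictably.

7. Include a mutant missing the probed region to establish specificity. An insertion downstream may leave the target RNA present.

8. Run ribosomal RNA probe wells and an independent transcript assay before scoring a blank as low expression. These help distinguish poor access from absent message.

9. Export labeled fractions by class and time, and compare media at matching stages with demonstrated access. Qualify late results, because the responding cells may be an aging subset.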